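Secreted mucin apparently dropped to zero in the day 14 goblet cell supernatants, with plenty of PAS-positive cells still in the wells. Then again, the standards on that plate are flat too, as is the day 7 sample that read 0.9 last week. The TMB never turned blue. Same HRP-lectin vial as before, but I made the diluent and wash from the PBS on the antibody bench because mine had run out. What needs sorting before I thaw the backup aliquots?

The borrowed PBS is the prime suspect, because PBS kept for antibodies often contains sodium azide, which inhibits HRP. With the standards and a known positive both flat, this is a detection failure and says nothing about day 14 secretion. Check the label or ask whoever made it, and remake the diluent, wash and blocker from fresh azide-free PBS regardless. Discard the diluted conjugate. The stock vial should be fine provided none of that buffer went into it.

You can check this in about ten minutes. Dilute the HRP-lectin to working strength in each PBS, then add about 10 µL of each to 100 µL of TMB. The fresh preparation should turn blue quickly, and weaker or absent colour with the borrowed PBS implicates the buffer. Dilution into TMB can relieve azide inhibition, so colour in both doesn't clear it. If neither turns blue, test the TMB with another HRP conjugate. Colour then means your lectin conjugate has died, while no colour means you need new TMB.

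Before thawing anything precious, run standards and blanks through the whole assay with fresh buffers, ideally beside a strip using the borrowed PBS. If the curve stays flat despite active enzyme, look for a missed step, the wrong plate type or a coating error. Also check that the borrowed bottle wasn't a 10× stock, and whether your usual buffer supplies calcium or other metal ions that your lectin needs.

Once the curve is back, thaw the backups on ice and run them in duplicate at two dilutions, with the day 7 sample as a positive control if you have any left. Mix them gently but thoroughly, since mucin samples unevenly.

If you still have the failed plate, and it hasn't dried or had acid stop added, try washing it well in fresh buffer and repeating the lectin and TMB steps. The coated mucin is probably still there, so you may get a provisional answer without using any sample.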